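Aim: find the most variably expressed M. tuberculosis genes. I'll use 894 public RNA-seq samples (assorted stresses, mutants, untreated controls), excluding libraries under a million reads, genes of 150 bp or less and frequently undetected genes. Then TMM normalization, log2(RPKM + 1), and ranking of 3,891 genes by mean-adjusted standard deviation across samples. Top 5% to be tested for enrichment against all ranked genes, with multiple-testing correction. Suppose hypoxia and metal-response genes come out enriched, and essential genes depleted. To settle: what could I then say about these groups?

I first wonder whether a few extreme samples could push normally stable genes into my top 195 or so. With 894 samples, three showing a 32-fold change would add only about 0.08 to the log2 variance, taking an illustrative standard deviation from 0.7 to 0.76. The same change in a tenth of samples would take it to about 1.7. Rare extremes could therefore shuffle genes near the cutoff, but are unlikely to create enrichment of whole regulons, particularly ones like DosR and the iron-responsive genes, which move strongly under many conditions.

Could essential genes look stable merely because they tend to be well expressed and so are measured more precisely? That would need a strong remaining dependence on abundance, and my depth, length and detection filters, together with the mean adjustment, should remove most of it.

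I could therefore say that hypoxia and metal-response genes are overrepresented among the most variably expressed genes across these conditions, while essential genes are underrepresented. That fits strong regulation of environmental responses and steadier expression of core functions. The claim applies to the groups and reflects the conditions people chose to study, so I wouldn't extend it to every member, to cell-to-cell noise or to variability during infection.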